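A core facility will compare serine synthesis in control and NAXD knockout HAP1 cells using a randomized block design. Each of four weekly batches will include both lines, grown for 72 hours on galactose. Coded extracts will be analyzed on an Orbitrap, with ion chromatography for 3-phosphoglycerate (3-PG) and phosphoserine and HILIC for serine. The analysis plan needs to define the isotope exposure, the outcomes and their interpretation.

**Exposure.** We will add [U-¹³C₆]glucose directly to the conditioned galactose medium and harvest after 10 and 30 minutes, alongside unpulsed wells. A pilot will set the dose. This brief exposure reveals the knockout's block, which is hidden in cells grown on glucose. Day-long glutamine labeling also detects it but supplies less label to 3-PG.

**Outcomes.** For each metabolite, we will correct for natural abundance and calculate M+3/(M+0 + M+1 + M+2 + M+3). Phosphoserine and serine will be the outcomes, and 3-PG will document label delivery. Lines will be compared at each time, with batch as the blocking factor.

**Reporting.** Precursor labeling and unpulsed pools will appear beside the outcomes. The two lines might react differently to the sudden arrival of glucose, so we will not equate the labeling gap with the size of the defect on galactose alone.

**Decision.** Lower product labeling in the knockout, together with strong and comparable 3-PG labeling, will be taken as evidence of impaired serine synthesis.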